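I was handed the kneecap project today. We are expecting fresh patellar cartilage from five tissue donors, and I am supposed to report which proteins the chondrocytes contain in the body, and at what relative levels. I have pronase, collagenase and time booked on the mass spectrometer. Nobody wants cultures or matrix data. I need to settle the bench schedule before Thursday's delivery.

I should fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash them, and digest afterward. Keeping the cells alive would only let them adapt to the enzyme bath. I considered rushing the digest with translation blocked, but signaling would persist and unstable proteins would disappear. With fixation this light, I can still get cells out and expect around 7,000 proteins. It is not proven to match undigested tissue, so I will call it approximate and check that HMOX1 is much lower than in matched pieces fixed after digestion.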